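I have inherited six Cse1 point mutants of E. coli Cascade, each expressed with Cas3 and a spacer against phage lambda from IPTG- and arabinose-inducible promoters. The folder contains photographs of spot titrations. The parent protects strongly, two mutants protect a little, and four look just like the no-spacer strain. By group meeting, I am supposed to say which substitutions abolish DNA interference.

"Abolish" needs more than these photographs. A plaque grows through repeated infections, which probably swamp a weak defence, however impressive the parent looks. A colony depends on plasmid establishment in one cell, so I should measure transformation.

I need three compatible plasmids: empty vector, the protospacer with a functional PAM, and that same target with a first-position seed mismatch. I'll induce with 1 mM each of IPTG and arabinose before making cells competent, so Cascade is waiting when DNA enters. Mutants, parent and no-spacer strain each get about 10 ng of each plasmid, separately, in three independent batches.

From colonies per microgram, I'll calculate I = log10(empty/target) within each batch and subtract the no-spacer value. The parent should be near 2, and the escape plasmid should transform like empty vector.

Any reproducible, target-specific drop means activity. I'll write "undetectable" only if the confidence interval includes zero and excludes about 0.5, a working margin. Evidence for the extra sensitivity is limited, so a known weakened mutant goes in too.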